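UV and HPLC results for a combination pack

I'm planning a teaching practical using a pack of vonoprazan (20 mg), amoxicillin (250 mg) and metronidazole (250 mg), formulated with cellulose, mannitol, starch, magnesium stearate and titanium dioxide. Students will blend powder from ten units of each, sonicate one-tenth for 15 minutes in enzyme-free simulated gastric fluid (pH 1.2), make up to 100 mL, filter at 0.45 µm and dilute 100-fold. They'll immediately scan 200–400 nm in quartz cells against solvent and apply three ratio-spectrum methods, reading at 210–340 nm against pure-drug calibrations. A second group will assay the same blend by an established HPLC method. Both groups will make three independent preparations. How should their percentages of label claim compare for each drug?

The final solution contains about 2 µg/mL vonoprazan and 25 µg/mL of each antibiotic. All three should dissolve during sonication, and prompt scanning leaves little time for amoxicillin to degrade in the acid. Ratio-spectrum processing then separates their overlapping signals.

Could excipients bias the pure-drug calibrations? They would have to pass the filter and still absorb or scatter appreciably after a 100-fold dilution. Cellulose, titanium dioxide and most of the starch are insoluble and are largely removed, while magnesium stearate yields insoluble stearic acid and transparent magnesium ions. Mannitol and any soluble starch pass through, but have negligible absorbance at 210–340 nm at these concentrations. Any remaining fine particles are too dilute to contribute much.

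All three UV methods should therefore agree with HPLC for each drug within experimental error, roughly a few percentage points, with vonoprazan likely to show the most scatter because its signal is smallest. For a pack that meets its specification, both groups should find close to 100% of label claim for vonoprazan, amoxicillin and metronidazole.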